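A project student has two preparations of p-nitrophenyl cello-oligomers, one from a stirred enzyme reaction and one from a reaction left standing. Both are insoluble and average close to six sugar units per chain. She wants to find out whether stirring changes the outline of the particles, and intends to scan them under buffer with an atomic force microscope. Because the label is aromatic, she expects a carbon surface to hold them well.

**Mounting oligomer sheets**

Holding a particle is only part of a support's job. On graphite, this material looks rounded and soft, and the tip follows it badly. On hydrophilic mica, it shows rigid sheets. Either surface gives heights of roughly 4 nm, so checking thickness will not expose an unreliable outline. Both preparations belong on mica.

Cleave a piece about 1 cm² in area and cover it with 60 µL of a 4 mg/mL aqueous suspension. After 16 hours of drying at room temperature, rinse with deionised water and gently blow off droplets with carbon dioxide. Let a nail-polish border set, then add 220 µL of 50 mM sodium acetate at pH 5.0. Scan in tapping mode with a soft, sharp probe at low force.

Compare only isolated sheets whose edges stay put on a second scan. The results apply to dried, rehydrated material on mica, and adsorption from dilute suspension without drying remains untested. Support effects are only thinly documented, but you can check them by dividing one preparation between the two surfaces.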